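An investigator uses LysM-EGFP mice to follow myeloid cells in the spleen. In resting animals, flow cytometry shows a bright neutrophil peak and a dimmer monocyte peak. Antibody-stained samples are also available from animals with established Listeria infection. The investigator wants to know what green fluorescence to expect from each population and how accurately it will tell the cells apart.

The detail that matters is that the peaks were assigned in resting animals. EGFP reports lysozyme promoter activity, which can shift with activation and maturity. In established splenic Listeria infection, expect neutrophils and inflammatory monocytes to overlap largely, with their severalfold brightness ratio falling toward one. The consequences follow in six steps.

1. Because brightness is under test, identity must come from elsewhere. Among CD11b-positive cells, define neutrophils as Ly6G-positive and Ly6C-intermediate, and monocytes as Ly6G-negative and Ly6C-high.

2. Because signal depends on both instrument and biology, acquire resting and infected samples at identical settings, using the tissue, dose and time of interest.

3. For each mouse, calculate median neutrophil EGFP divided by median monocyte EGFP. This locates the peaks but ignores their widths, so also bin both histograms identically and scale each to sum to one. Call the fractions in bin i p(i) and q(i).

4. Any brightness rule gives all cells in a bin the same name. With equally common populations, the best rule picks the larger fraction and misnames the smaller. Each population supplies half the cells, so that bin contributes an error of min[p(i), q(i)]/2. Summing gives a minimum error of O/2, where the overlap is O = Σ min[p(i), q(i)]. As O approaches one, even the best threshold approaches a coin toss.

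5. Poor gating could also merge peaks. Confirm that resting controls separate and that surface markers still resolve the infected populations. Then compare each with its own baseline. Brighter monocytes would inflate a brightness-based neutrophil count, whereas dimmer neutrophils would reduce it.

6. Where overlap is substantial, call cells identified by EGFP alone myelomonocytic. Subset claims need another label or a depletion verified as selective.

Evidence for the convergence is limited and qualitative, so measure its onset and extent yourself, and repeat the check for other tissues, infections or reporters.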